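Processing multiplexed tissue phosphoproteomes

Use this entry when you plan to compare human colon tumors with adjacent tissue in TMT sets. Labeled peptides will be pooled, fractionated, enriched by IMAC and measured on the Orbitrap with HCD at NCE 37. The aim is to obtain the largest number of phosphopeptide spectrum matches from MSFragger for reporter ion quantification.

1. Delete phosphate from the variable modifications, leaving the TMT settings alone. This is the key step. Covering both retained and lost phosphate in a hybrid search looks safer, but yields fewer matches at this energy.
2. Enable labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y. These allow up to three phosphates that may detach during fragmentation.
3. Switch on delta mass localization and enter −18.01056 Da as the fragment remainder, representing phosphoric acid loss. Leave diagnostic and peptide remainder ions empty.
4. Retain neutral loss removal, since water loss has that same mass.
5. Report shifts as variable modifications, run Percolator and filter to 1% FDR. Expect a few percent more matches than hybrid and about 30% more than conventional searching. For unique phosphopeptides, expect very little over hybrid and about 10% over conventional.
6. Run PTMProphet in lability mode without the phosphoric acid neutral loss, because summed offsets cannot position multiple phosphates. Check the localization scores before assigning reporter intensities to sites.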